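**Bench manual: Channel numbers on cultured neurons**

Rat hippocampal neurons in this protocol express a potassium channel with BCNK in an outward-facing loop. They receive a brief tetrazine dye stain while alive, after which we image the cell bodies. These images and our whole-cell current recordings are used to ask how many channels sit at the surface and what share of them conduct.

Counting dyes may miss most channels. Live-cell labeling slows sharply within about two minutes and can leave four in five exposed sites unlabeled, even when solution rates predict completion.

1. **Tag the channel with cytoplasmic eGFP**, so that unstained channels also count.
2. **Apply about 1.5 µM dye for 5 minutes on ice**, after checking that neurons tolerate it. More time or warmth gains little, and more dye may injure them.
3. **Determine each fluorophore's count rate per molecule, B**, to make the colors comparable. Use solution fluorescence correlation spectroscopy at the imaging settings, first relieving dye quenching with 500-fold excess BCNK for 30 minutes.
4. **Collect unsaturated photon counts from 15-40 neurons**, masking both colors identically to sample the same membrane.
5. **Convert counts to molecules** with N = mean counts / (pixel dwell time × B). Total channels equal N(eGFP)/0.8, allowing for dark eGFP, and efficiency equals N(dye) divided by that total.
6. **Check efficiency at each site**, because experience differs among labs and neurons may behave differently.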